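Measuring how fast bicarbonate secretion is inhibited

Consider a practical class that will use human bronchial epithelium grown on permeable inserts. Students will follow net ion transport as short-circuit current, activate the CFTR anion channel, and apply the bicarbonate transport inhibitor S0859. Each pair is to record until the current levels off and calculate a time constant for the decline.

First record S0859 and solvent responses in matched, CFTR-blocked inserts. In human bronchial cultures, S0859 causes a small, passing rise that survives this block, so these traces show its duration. Fitting from addition would confound that rise with the decline.

Next, try fitting the unblocked traces from where the rise ends. Approximate subtraction of the blocked response is permissible only when it returns to baseline, as otherwise it removes true inhibition.

Since the accuracy of these corrections is unsettled, repeat the fit with a later start. Report the time constant if it agrees and most of the decline lies beyond the rise. Failing that, report plateau inhibition.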